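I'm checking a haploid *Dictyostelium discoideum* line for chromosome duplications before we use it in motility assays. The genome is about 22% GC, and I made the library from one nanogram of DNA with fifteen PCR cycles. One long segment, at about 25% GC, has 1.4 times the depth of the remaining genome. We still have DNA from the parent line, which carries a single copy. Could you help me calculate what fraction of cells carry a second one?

Normally you would subtract 1 from the depth ratio and report 40%, but that assumes even amplification. In AT-rich genomes, PCR can favour slightly GC-richer sequence, potentially explaining your entire excess. Conversely, an X about two points poorer in GC can read near 0.68 in *Strongyloides ratti* females, imitating males.

Sequence replicate parental libraries with identical input, polymerase, cycles, platform and filters, and measure the segment's ratio, b. Your duplicated fraction is 1.4/b − 1. Evidence for this bias is mixed, so let the parent decide: if it also gives 1.4, nothing indicates duplication.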